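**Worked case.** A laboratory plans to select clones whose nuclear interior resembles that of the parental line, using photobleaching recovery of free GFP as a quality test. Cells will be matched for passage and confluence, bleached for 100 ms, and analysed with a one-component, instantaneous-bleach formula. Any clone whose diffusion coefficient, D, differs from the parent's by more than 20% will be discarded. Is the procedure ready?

The decision rests on a model that treats the population as uniform. Whatever such a model omits gets absorbed into the parameter it does have, so a minor subgroup can masquerade as a change in the majority while the curve still looks acceptable.

The possible subgroup here is slowly moving GFP, which remains in the illuminated region and is bleached more thoroughly than the rest. A pool of about 4% can reduce the fitted D by roughly a third with the fast D unaltered. A clone could therefore be rejected for slow diffusion when nearly all its GFP moves normally. That size rests on thin evidence, and laboratories dispute whether the pool exists, so it must be looked for in these lines.

The analysis needs revising first. Replace the formula with a simulation of the true bleach length and imaging delay inside the measured nucleus, since movement during bleaching also depresses the estimate. Fit parent and clones with one component, then average each line's residuals and examine the opening frames. Allow a slow component only in lines where it abolishes a reproducible discrepancy. Apply the 20% limit to the fast D, and compare the slow fraction as a separate measurement before discarding any clone.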